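Accutase digestion is meant to lift macrophages off a dish for analysis. When warm and prolonged, it also lowers staining of their surface protein CD11b, probably by cutting it, so the cells seem to carry less than they did.

Likewise, harvesting cells that grow out of heart tissue with a protease probably strips the dish's adhesive coating. Without serum to replace it, later yields can collapse, and productive tissue seems exhausted. Both procedures apparently remove more than intended.

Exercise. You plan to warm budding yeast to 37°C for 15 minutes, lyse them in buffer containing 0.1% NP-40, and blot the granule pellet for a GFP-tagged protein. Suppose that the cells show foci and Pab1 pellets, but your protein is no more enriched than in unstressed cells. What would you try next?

Solution. The measurement follows a disruptive step, and such steps take vulnerable components first. Your protein, like the marker or the coating, may have been present until you collected it. Mild-heat associations probably come apart during fractionation while Pab1 holds, so you would underestimate recruitment.

A dish can be recoated, but a granule needs protecting in advance. Repeat the experiment, and immediately after stress crosslink half of each culture with 1% formaldehyde for one hour on ice. Quench with 0.1 M glycine before lysis, and process the other half natively. Treat these conditions as a starting point. A real association should show enrichment over fixed unstressed cells, while the cytosolic enzyme Pyk1 remains soluble.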